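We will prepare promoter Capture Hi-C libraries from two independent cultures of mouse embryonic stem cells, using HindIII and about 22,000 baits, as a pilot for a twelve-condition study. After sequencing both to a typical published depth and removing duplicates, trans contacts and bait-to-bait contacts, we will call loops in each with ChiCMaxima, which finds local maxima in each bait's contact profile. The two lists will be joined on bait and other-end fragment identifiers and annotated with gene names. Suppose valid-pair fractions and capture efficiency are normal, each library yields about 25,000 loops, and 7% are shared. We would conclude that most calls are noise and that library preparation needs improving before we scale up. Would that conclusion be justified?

Normal valid-pair fractions and capture efficiency argue against failed ligation or enrichment, although they don't exclude low library complexity. Differences between cultures could also contribute. But before attributing the 7% to either, consider what your join counts as agreement.

HindIII fragments average about 4 kb, so a loop is shared only if both libraries put its maximum within the same few kilobases. A real contact usually raises the signal over several neighbouring fragments, and at typical depth each has a modest read count. ChiCMaxima picks a summit from the smoothed profile, and sampling variation can easily move that summit by a fragment or more. Two good libraries could therefore show the same peak, call it on adjacent fragments, and be scored as disagreeing completely. Adding gene names after the join won't recover those matches.

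This effect could be large enough to explain your result, although the evidence for it is mixed across labs. If each summit fell with equal probability on any of five fragments, exact agreement would be only 20%, even with every loop real and detected twice. If only half were detected again, because weaker peaks hover around the threshold, it would be 10%. Those figures are illustrative, but they show that 7% could come from mostly real contacts as well as from mostly noise. Improving the preparation might barely change it.

The data you will already have can help separate these explanations. For each call, measure the distance to the nearest call for the same bait in the other library, and count matches within a tolerance fixed beforehand, such as 20 kb. Because calls cluster near baits and some will match by chance, compare this with randomized positions that preserve the calls per bait and their distance distribution. A large excess of near matches would indicate reproducible contacts with imprecise summits, whereas agreement near chance would warrant examining depth, complexity and calling thresholds.

So the conclusion would not be justified. Redo the comparison with a distance tolerance and that chance baseline before changing the library preparation.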